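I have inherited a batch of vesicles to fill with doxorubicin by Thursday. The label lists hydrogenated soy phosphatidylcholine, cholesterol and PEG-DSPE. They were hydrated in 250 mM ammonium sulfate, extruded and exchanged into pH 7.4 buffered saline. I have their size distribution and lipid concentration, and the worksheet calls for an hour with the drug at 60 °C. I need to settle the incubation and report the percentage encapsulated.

A figure obtained by hastily skipping the water bath would probably understate what these vesicles can hold. I would skip it for niosomes made of Span 60, cholesterol and Solutol HS-15. Those let doxorubicin through at room temperature, and heat seems to run down their gradient. They also show about twice the entrapment with pH 9 Tris outside in place of PBS, though some uptake is independent of the gradient.

My label, however, says hydrogenated soy phosphatidylcholine. That makes a rigid phospholipid bilayer, which admits drug slowly when cool and retains its gradient well during warm loading. The worksheet suits this material.

I will keep the neutral buffer, add drug at the worksheet's ratio and incubate for an hour at 60 °C, protected from light. After cooling, I will save some whole suspension and pass the rest through a size-exclusion column to remove free drug. Then I will dissolve both samples and read them against matched standards. The percentage encapsulated is 100 times liposomal drug divided by total drug, corrected for dilution.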